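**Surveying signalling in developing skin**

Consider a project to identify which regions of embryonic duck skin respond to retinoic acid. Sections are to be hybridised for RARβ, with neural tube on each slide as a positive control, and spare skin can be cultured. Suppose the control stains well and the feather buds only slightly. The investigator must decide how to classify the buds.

Such a result is inconclusive, because the control validates only the probe. In the late chick tailbud, RARβ stains weakly although a second target, Crabp2, reveals active signalling. Whether duck skin behaves similarly is not established, which makes Crabp2 a candidate requiring a local test.

Incubate matched skin pieces with either vehicle or antagonists of RAR and RXR, and process both sets side by side for Crabp2. Classify the buds as responding to retinoic acid if their staining declines under receptor blockade.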